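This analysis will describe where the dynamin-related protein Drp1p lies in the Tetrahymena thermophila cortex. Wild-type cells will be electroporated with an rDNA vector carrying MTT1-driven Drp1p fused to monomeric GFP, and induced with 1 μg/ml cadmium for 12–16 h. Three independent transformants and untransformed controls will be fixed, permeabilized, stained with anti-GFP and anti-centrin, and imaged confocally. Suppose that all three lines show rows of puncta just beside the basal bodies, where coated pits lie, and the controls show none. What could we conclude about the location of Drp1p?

Localisation by GFP fusion was largely established in yeast and animal cells. It relies on the fusion being made intact, retaining its targeting determinants, and not being so abundant that it obscures its normal sites. Tetrahymena offers no particular obstacle to folding or detecting GFP, and its regular cortex, with basal bodies marked by centrin, provides unusually good landmarks. The amplified rDNA vector and induced MTT1 promoter can, however, give expression well above the native level.

The main concern is therefore that the tag or excess protein places Drp1p where it does not normally go. Dynamins self-assemble, and tagging can impair their function. Such artefacts usually give diffuse cytoplasmic signal, irregular aggregates or exaggerated assemblies at normal sites. To overturn this reading, they would have to create a new affinity for a precise site beside the basal bodies, repeated along the rows. That is unlikely, especially as monomeric GFP minimises tag-driven clustering and coated pits are a natural destination for a dynamin. The three lines share one construct, so the reassurance comes mainly from the specificity of the pattern.

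Ciliate cortices can also bind antibodies nonspecifically, and a bright centrin signal could bleed into the other channel. The identically stained untransformed cells show no puncta, however, and the puncta are offset from centrin, so neither explanation fits.

The reasonable conclusion is that Drp1p, as reported by its GFP fusion, localises to regularly spaced cortical sites beside the basal bodies, very probably the coated pits known as parasomal sacs. Confocal imaging cannot place it on the pit neck or show that it is required for endocytosis, but the cortical localisation is well supported as it stands.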